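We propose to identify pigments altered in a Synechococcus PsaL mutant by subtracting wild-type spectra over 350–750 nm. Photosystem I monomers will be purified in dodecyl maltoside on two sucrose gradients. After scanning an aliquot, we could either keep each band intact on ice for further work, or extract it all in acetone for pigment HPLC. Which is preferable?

Extraction pools a structure's contents with whatever adheres to it, and pooled measurements overstate what was inside. Plating a homogenised lymph node similarly counts bacteria on its capsule as having entered.

In your bands, loose carotenoid can survive both gradients unequally, imitating a mutation effect at 350–520 nm. HPLC would count it too, and appear to confirm a false gain or loss.

Keep the bands intact, and use them for a third gradient. Dilute both twofold with sucrose-free buffer and run them in parallel through 10–30% sucrose with 0.05% dodecyl maltoside, at 240,000 × g for 12 hours. Rescan the monomers, compare the difference spectra before and after, and assign only surviving features to integral pigments. Save HPLC for confirming those in the repurified samples.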